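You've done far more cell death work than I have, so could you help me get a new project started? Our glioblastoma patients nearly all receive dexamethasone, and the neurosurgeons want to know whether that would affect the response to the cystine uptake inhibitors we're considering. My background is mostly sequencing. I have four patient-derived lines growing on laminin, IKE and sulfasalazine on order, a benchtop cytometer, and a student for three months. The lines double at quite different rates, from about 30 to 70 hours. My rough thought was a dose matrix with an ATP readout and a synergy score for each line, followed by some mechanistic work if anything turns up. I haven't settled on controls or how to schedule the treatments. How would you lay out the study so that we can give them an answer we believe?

I'd keep a small matrix but measure death over time. ATP mixes killing with growth and metabolism, both of which dexamethasone can change, so synergy scores could mostly reflect your different doubling times.

- In month one, establish densities that stay subconfluent and eight-point curves, roughly 0.01 to 20 µM IKE and 25 to 1,000 µM sulfasalazine. Note when each line starts dying. Check your medium, since standard B-27 contains antioxidants and corticosterone.
- In month two, cross those curves with 0, 10, 100 and 1,000 nM dexamethasone, started 48 hours earlier and maintained, as patients will already be taking it. Count live and dead cells at death onset and at 0, 24, 48 and 72 hours using DAPI and counting beads, including floating cells. Run three independent repeats, prioritizing IKE. Analyze each time separately, because dexamethasone can increase early killing by lowering glutathione yet protect later, probably by limiting labile iron. This can happen in kidney tubular cells but is uncertain in glioblastoma.
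- Throughout, include matched vehicle, dexamethasone alone and rescue with 1 µM ferrostatin-1, especially for the less selective sulfasalazine.
- In month three, test any effect with simultaneous dosing, 1 µM mifepristone for receptor dependence, and regrowth after washout. A growth-slowing control such as palbociclib helps show whether arrest alone explains it. If the effect reverses, measure glutathione and labile iron in both phases.

Agree beforehand what would matter, perhaps a twofold shift in lethal dose at 100 nM dexamethasone, and compare within each line. An effect that holds at later times and in regrowth is worth taking to the surgeons and testing in vivo. Save sequencing until then.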